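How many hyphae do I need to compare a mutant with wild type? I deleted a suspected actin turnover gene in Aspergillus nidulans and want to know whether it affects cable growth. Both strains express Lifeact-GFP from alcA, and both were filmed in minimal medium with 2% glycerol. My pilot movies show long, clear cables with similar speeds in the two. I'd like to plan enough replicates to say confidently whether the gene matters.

Most people would put the pilot variance into a power calculation, trusting any marker effect to cancel between strains. Here it may not cancel. Glycerol lets alcA make enough Lifeact to stabilize cables and cut their growth to about a sixth of normal, which could hide your deletion's effect however many hyphae you film.

Repeat the pilot in minimal medium containing **2% threonine and 0.01% glucose**, both for overnight growth at 28°C and for imaging. Although threonine is an inducer, that trace of repressor brings expression below the glycerol level while leaving cables visible. Bracket the glucose concentration, choose the dimmest condition trackable in both strains, and match inoculum, volume and culture age.

Take 30–60 s movies at 5–10 frames per second, and divide each cable's extension by its growth time. Wild type should give around 0.4–0.6 µm/s. If it stays near 0.1, add slightly more glucose. Support for this recipe is thin, so a separate GFP-tropomyosin strain on glycerol is a useful check for residual slowing.

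Then calculate your sample size from the variation between independent cultures in the new pilot.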